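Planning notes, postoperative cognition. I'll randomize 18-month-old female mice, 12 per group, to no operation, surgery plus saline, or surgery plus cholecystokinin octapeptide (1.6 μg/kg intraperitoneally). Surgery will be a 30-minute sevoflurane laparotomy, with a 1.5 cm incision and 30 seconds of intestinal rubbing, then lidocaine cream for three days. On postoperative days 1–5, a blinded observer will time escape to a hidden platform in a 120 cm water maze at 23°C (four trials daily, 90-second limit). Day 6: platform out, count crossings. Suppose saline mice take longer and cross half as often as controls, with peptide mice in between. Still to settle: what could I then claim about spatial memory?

Let's start with what separates our groups besides memory. Operated mice have a healing abdomen, and both escape time and crossings depend on how far a mouse swims in a given time. Using the same pool would not cancel a difference in speed, so we need to size it.

If speed alone halved the crossings, saline mice would have to cover roughly half the distance of controls on day 6. That would be a conspicuous disability. We have made a small incision, briefly rubbed the intestine and left the limbs untouched. Soreness could lengthen escape times on the first day or two, but by day 6 we would expect speed to be near normal. A rough allowance of 10% slowing explains little of a 50% drop.

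Could the peptide change swimming instead? Cholecystokinin can briefly suppress activity, but this dose is small and it is cleared within minutes. Any sedation would also worsen performance, whereas our peptide mice do better than saline mice.

Then we have the comparator. Unoperated mice also miss the anaesthetic, lidocaine and injection, so that contrast measures the whole procedure. Those exposures are shared between the two operated groups, so they should cancel when we assess the peptide.

Provided the differences are statistically supported, we can reasonably claim that surgery under anaesthesia impaired spatial learning and memory performance, with the peptide partly attenuating the deficit if it differs from saline directly. Slower swimming is unlikely to overturn that reading, and we can confirm this by extracting speed, path length and target-quadrant time from video of the same trials. We should treat the earliest latencies most cautiously, and we should not claim a specific failure of retention, since mice that learned less will also cross less.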